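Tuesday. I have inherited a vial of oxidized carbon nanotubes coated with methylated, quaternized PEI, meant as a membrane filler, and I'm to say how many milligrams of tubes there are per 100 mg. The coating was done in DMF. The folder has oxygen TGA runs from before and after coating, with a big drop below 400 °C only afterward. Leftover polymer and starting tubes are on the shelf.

That drop is the sum of everything that left the pan, whatever its source. Tubes carrying a polyamine can apparently burn along with it, even where bare ones hold steady, so some of it may be nanotube carbon. Subtracting the earlier run wouldn't remove that part. I could claim double or triple the real polymer and shortchange the tubes.

So I need nitrogen numbers. DMF contains nitrogen, which means washing it out along with any loose polymer, then drying hard. I'll book replicate CHN runs on the vial's contents, the starting tubes and the leftover quaternized polymer. Parent PEI won't do, since methyl groups and counterions dilute the nitrogen.

My answer in milligrams will be 100 − 100 × (N_vial − N_tubes)/(N_polymer − N_tubes), as long as the nitrogen rise stands clear of the noise. I'm assuming the polymer's composition survives attachment.

The early burning is only an inference from a few similar coatings, so I'll see whether our drop really outruns the calculated polymer plus the tubes' own loss. Meanwhile, I'll mark the composition as undetermined.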